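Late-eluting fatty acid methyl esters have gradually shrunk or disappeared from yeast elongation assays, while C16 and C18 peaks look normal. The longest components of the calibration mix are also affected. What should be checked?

Check the GC inlet first. Because the calibration mix is affected too, the likeliest cause is a dirty liner discriminating against high-boiling esters. Replace the liner and septum, using a deactivated liner with glass wool, and inspect the inlet seal. Compare the ratio of the longest ester to C18 before and after each change.

Before dismantling anything, inject a fresh standard, warmed and mixed until fully dissolved. Long saturated esters come out of solution in the cold, so recovery here points to storage or solubility.

If a new liner doesn't help, suspect residue at the head of the column, especially if late peaks tail. Trim 30 to 50 cm, reinstall at the correct depth, and condition within the column's temperature limit. Next, check for leaks and verify carrier flow, particularly if retention times have drifted. Confirm an inlet temperature of about 280 to 300 °C if the column permits, a splitless time near one minute if used, and a final hold and acquisition window long enough to catch the last ester.

If losses persist, try a new syringe and, on a GC-MS, check the transfer line temperature and high-mass tune response, cleaning the source if that is poor. Replace the column last. Once response recovers, rerun the affected extracts, since missing products may have been false negatives.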